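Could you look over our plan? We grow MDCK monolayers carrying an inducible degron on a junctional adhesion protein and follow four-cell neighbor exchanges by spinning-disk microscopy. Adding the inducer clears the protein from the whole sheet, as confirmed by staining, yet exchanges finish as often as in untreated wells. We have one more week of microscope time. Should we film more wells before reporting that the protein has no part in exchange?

Spend the week on mixed cultures. Junctions compete, so weakening them all can leave the winner unchanged, however many wells you film. Depleting only certain cells can tip the contest.

1. Label the degron cells, seed them among parental cells to give small patches, and add inducer. Keep uninduced mixtures to check that the lines do not sort anyway.
2. For each quartet, record which cells are depleted, including those touching its outside. The protein could act at that boundary.
3. Classify quartets by whether depletion affects the separating pair, the joining pair or the surrounding cells, and one or both members of a pair. This matters most, since an overall average can bury one sensitive arrangement.
4. After the time controls need to finish, score each as unchanged, stuck at a four-way vertex, completed or missorted.
5. Compare each class's defective fraction with all-parental neighborhoods in the same well and with fully depleted sheets.

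Failures concentrated in mixed classes suggest sensitivity to differences between neighbors, though natural differences need not drive exchange. The idea rests on limited evidence from the fly eye, so these cultures will test whether it extends to your cells.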